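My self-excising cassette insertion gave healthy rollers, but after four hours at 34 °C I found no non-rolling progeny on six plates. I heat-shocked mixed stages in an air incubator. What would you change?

I would heat-shock young larvae and make sure they are on plates without hygromycin. Excision removes the resistance gene along with the roller marker, so any drug in the plates kills exactly the animals you want.

If your plates were already drug-free, stage and heating are the likely problems. Excision works best in L1s and L2s, when there are few germ cells, and stacked plates warm slowly in air. Put about ten L1/L2 larvae on each of four to six seeded plates, seal them with Parafilm and give them four hours in a 34 °C water bath. An air incubator also works if you prewarm the plates, leave them unstacked and check the temperature at the shelf.

Recover at 20 to 25 °C and screen the next generation after five to seven days, before the plates starve. The heated animals themselves usually keep rolling. Score L4s and adults, since young larvae do not roll reliably. Start with homozygotes if viable, because heterozygotes give non-rollers with no insertion. Roller is dominant, so both copies must be excised, and it is worth singling 20 rolling progeny to see whether they segregate non-rollers.

Confirm candidates by PCR across the site. If a second attempt gives nothing, sequence the lox sites and Cre, try an independent line, or inject a germline Cre plasmid.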